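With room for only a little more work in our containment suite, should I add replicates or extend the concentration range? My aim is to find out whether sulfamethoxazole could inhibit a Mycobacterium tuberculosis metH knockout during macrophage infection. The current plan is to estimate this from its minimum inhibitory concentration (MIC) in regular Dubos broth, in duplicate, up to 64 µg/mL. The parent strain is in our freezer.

Either option would refine a number that may not apply inside cells. Losing MetH makes this bacterium highly sensitive to sulfamethoxazole when it takes up vitamin B12, which regular Dubos lacks.

Thaw the parent, because the knockout alone can give too favorable a picture of the drug. Run your dilution series against each strain in three media: your present broth, broth with 0.5 µM B12, and broth with both B12 and 1 mM methionine. The third shows how much sensitization methionine undoes, although incomplete rescue won't establish the mechanism.

Use 10,000 bacteria per well, incubate for a week at 37°C, and score with MTT. Look at the untreated wells first, since the vitamin alone may stall the knockout and make that series unreadable. If the low dose has no effect, raise it to 0.3 mM.

Report both MICs if B12 brings the endpoint down by two or more doubling dilutions, then verify the shift by infecting macrophages with each strain. Spend your spare capacity on this comparison before adding replicates or higher concentrations.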